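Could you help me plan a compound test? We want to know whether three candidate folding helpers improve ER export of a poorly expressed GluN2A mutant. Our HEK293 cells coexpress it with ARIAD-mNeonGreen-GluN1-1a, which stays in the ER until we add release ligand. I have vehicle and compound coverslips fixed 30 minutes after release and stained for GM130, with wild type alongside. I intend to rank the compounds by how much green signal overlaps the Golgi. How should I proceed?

A quick ranking by overlap could discard a compound that works. Golgi overlap reports export only when cargo builds up there, and in HEK293 cells even wild-type GluN1/GluN2A can reach the surface within an hour without detectable GM130 enrichment. A complete rescue could therefore look just like vehicle. Rank the compounds by surface delivery.

1. Transfect fresh cells with tagged GluN1-1a and untagged GluN2A at 1:2. Leave the tag on GluN1, because tagged GluN2A can leak out without ligand.
2. Confirm your timing by staining wild-type surface receptors at 0, 30, 60 and 120 minutes after release.
3. For the main experiment, add 1 µM release ligand for 60 minutes, about 24 hours after transfection. Give every receptor and compound combination an unreleased partner, and include released cells expressing tagged GluN1 alone. Both controls should be essentially blank at the surface.
4. Fix in 4% paraformaldehyde for seven minutes. Without permeabilizing, apply anti-mNeonGreen and a far-red secondary, then refix.
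5. Outline whole cells, subtract background, and divide far-red intensity by native green intensity. Aim for at least 50 cells per condition across independent transfections.
6. Normalize to released, vehicle-treated wild type. Analyze the logarithms with variant, ligand and compound as factors, looking for compounds that enlarge the mutant's response to release.
7. Check promising compounds against steady-state surface expression. Add an antibody-uptake assay, since slower internalization could also raise the signal.

Evidence for the missing Golgi peak is limited, and laboratories differ, so test it in your cells. Follow wild type through the first hour, dividing mean green intensity inside the GM130 mask by the mean outside it. Include GluN1/GluN3A, which does collect there, at 0 and 30 minutes. If that control rises while GluN1/GluN2A stays flat yet reaches the surface, release is working, and your existing coverslips cannot rank the compounds.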